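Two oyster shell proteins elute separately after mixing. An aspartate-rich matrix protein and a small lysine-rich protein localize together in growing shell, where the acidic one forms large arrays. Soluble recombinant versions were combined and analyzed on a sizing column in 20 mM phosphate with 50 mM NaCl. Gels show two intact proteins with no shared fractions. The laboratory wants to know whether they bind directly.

Retest nearly salt-free, because both NaCl and phosphate screen weak charge attraction while the column separates the partners. Dialyze, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, unless either protein aggregates. Look for shared fractions on gels, compared with each protein alone. Losing unbound basic protein to the resin is acceptable but proves nothing. Evidence for this starting concentration is narrow, so also try 10 and 20 mM, where binding may already fail. Check for column artifacts by low-salt thermophoresis. A positive result does not establish binding in shell.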